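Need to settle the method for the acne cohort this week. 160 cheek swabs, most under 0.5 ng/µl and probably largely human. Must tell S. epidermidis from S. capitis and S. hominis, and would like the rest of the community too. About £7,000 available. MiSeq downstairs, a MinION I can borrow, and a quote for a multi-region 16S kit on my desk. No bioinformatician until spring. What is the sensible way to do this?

I'd run two amplicons on the MiSeq (2 × 300): 16S V1-V3 for the community and a published staphylococcal tuf assay, because 16S barely separates your three species. Two runs plus preparation should fit £7,000.

- Pilot 12 swabs with blanks and a diluted mock containing all three species and Cutibacterium acnes.
- Start with 5 µl template and 30 to 32 cycles, aiming for 30,000 reads per amplicon.
- Randomise samples across plates, including swab and extraction blanks.
- Use DADA2 in Galaxy, which needs no coding, and BLAST tuf variants against type strains.

The multi-region kit is better for degraded DNA, but keep tuf alongside it. Full-length MinION 16S is harder with so little template and no analyst, and shotgun reads would be mostly human.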